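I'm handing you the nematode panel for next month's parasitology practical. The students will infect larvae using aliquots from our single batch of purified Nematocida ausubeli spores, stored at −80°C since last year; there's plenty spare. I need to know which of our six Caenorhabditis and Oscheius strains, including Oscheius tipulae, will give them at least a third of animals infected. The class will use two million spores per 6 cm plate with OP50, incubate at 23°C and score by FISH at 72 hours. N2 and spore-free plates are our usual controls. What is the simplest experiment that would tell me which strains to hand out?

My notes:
I need a yes or no for six strains under one set of class conditions. Could I pick them by relatedness? Not reliably, since susceptibility to Nematocida varies between species and even between isolates. Oscheius tipulae may well resist this parasite, but a negative result would simply take it off the handout list, and I don't need to know why.

The spores have spent a year frozen and may have lost some potency. Still, the students will use this very batch, and there is plenty, so infecting with it measures exactly the potency that matters. N2 will show whether it works at all. A dose series would answer a question nobody has asked, and another month at −80°C should change little if I thaw a separate aliquot.

Three days at 23°C also gives the worms time to breed. Faster strains may have young progeny by then, and counting those could dilute the infected fraction. The founders should be easy to distinguish by size, though, so this is just a matter of scoring them, as the class should too. That interval also allows some secondary spread, which is fine because the students' plates will get the same. As for FISH, swallowed spores might give some signal in the gut lumen, but established infection fills intestinal cells with conspicuous meronts, and the spore-free plates will show each strain's autofluorescence. None of this calls for a separate experiment.

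I'll run the practical once as written, with larvae of all six strains, two million spores per 6 cm OP50 plate, 23°C and FISH at 72 hours, alongside the usual controls. Three plates per strain and about a hundred founders per plate will be enough. I'll hand out the strains that clear a third comfortably on every plate and leave out borderline ones, since students counting fewer worms could easily fall short with those. I'm confident this rehearsal will predict the class result well, and it takes under a week.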